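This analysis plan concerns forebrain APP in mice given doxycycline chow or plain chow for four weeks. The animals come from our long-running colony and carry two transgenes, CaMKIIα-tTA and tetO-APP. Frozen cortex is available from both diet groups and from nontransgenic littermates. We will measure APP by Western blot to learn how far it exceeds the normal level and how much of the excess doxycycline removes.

The APP signal in these lysates is the sum of mouse APP and the human protein made when tTA binds tetO. Doxycycline prevents that binding and lowers the human share.

When tTA has to come from a converter allele unlocked by CreER, a new cross can yield no transgene at all, even if the converter performs well with a reporter. Such a cross needs its own pilot. Our mice make tTA directly from the CaMKIIα promoter in an established pairing. There is no stop cassette to excise and no converter to choose, so the standard analysis applies.

We will probe total APP with Y188, keeping signals within the linear range, and divide each band by its GAPDH band. Dividing that ratio by the nontransgenic mean gives fold expression, where 1 means no added protein.

The fraction of excess APP removed will be calculated from group means as (plain chow fold − doxycycline fold) / (plain chow fold − 1). We will report it with a confidence interval, treating each mouse as one observation.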